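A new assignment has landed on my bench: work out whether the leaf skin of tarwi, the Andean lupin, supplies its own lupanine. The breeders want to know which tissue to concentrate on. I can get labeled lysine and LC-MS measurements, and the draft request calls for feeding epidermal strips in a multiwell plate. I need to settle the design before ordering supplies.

Could I trust a negative from those wells? No. Its narrow-leafed relative's peels are left with barely any alkaloid after six hours in B5 feeding medium. That isn't established for tarwi, and neither is the mechanism, but similar loss would hide production.

My first choice is to let entire leaves drink the label through their petioles, then strip and freeze samples over a day, comparing epidermis with remainder. Transport could still fool me, so the order will cover pathway gene primers and mass spectrometry imaging too. I'll rewrite the request that way.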